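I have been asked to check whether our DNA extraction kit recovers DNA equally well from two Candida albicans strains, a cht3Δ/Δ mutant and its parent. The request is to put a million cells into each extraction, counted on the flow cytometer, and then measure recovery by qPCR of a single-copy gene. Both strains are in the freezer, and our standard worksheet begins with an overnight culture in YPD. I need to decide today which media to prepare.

Recovery is genomes out divided by genomes in, so everything rests on the input count. The cytometer counts particles, and this mutant lacks the chitinase that helps release daughters from mothers. In YPD broth it grows in chains and clusters, at either 30°C or 37°C. If a particle averaged four cells, my million events would hold four million cells, and I would credit the kit with the extra DNA.

Can I rescue the overnight culture? Running it into stationary phase won't separate the cells, and sonication may leave the septa joined. A singlet gate would not remove clusters from the tube I extract. But the defect depends on growth conditions, and it isn't evident on nutrient-poor Winge agar at 30°C. So I need plates, and I will treat both strains alike.

1. I will pour Winge agar with 0.3% yeast extract, 0.2% glucose and 2% agar (w/v).
2. I will streak the strains and grow them for 24 hours at 30°C.
3. I will restreak on fresh plates for 14 hours at 30°C.
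4. I will collect the growth directly, wash it and resuspend it in PBS. No broth comes in between, including liquid Winge, which is also used to induce filaments.
5. I will inspect a few hundred particles per strain and divide cell bodies by particles. I want similar values, with mostly singles and budding pairs. A YPD culture of the mutant will be my clustering control.
6. I will gate singlets on area against width, in forward and then side scatter, and confirm similar singlet fractions before portioning the samples.

The support for these plates is limited and qualitative, so I can't skip step 5. If clusters remain, I will count cell bodies by microscopy. My report will give the medium and growth phase, because the wall, and perhaps the ease of lysis, may differ in broth.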